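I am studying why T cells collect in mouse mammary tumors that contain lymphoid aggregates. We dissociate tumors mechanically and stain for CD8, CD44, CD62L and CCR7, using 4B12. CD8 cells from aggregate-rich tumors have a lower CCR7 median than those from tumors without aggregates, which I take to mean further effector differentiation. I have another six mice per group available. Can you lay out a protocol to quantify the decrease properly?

First establish whether the receptor has decreased at all. Lymphoid aggregates can make CCL19, which reduces 4B12 binding while it occupies CCR7. A direct stain cannot separate covered receptor from missing receptor, so compare each tumor with and without ligand stripping. Support for this is narrow and other laboratories have had mixed results, which makes the pilot essential.

1. Load spare control cells with CCL19 on ice and check that they dim. Try acid exposures of about 15–60 seconds, using ice-cold 0.2 M acetic acid with 0.5 M NaCl. Keep the shortest that restores staining while sparing viability, lineage markers and CCR7 on unloaded cells.
2. Prepare the tumors cold. Warming allows both ligand release and receptor recycling, which confuses the interpretation.
3. Divide every suspension from both groups into acid and mock aliquots, and give each a fluorescence-minus-one control.
4. Before adding antibodies, apply your chosen acid exposure. Handle the mock aliquot alike in neutral buffer.
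5. Neutralize at once with excess cold buffered medium and wash twice.
6. Stain all tubes identically with a viability dye included, staying cold if the signal allows.
7. Within matched CD8 subsets, subtract background from the median to obtain S. Report both signals and the rough masked fraction, 1 − S(mock)/S(acid), for each mouse. Test whether washing changes the group difference.

What matters most is which group moves. If cells from aggregate-rich tumors climb to the washed control level, report reduced staining consistent with occupancy. If the controls drop to meet them, suspect acid damage. If a gap persists, examine permeabilized staining and mRNA, since internalization or reduced synthesis can accompany masking and stripping reveals neither.

Finally, measure tumor CCL19 to support the explanation. Occupancy alone will not show why cells collect there, so add cell counts in tumors and nodes, or measure egress.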